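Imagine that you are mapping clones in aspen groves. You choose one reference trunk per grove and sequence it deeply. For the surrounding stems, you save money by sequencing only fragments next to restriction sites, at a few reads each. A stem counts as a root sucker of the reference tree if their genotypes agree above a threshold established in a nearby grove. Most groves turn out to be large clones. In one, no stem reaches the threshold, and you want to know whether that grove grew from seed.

Ask first whether the reference trunk would pass as itself. Every mismatch you counted is either a real difference or an error, and your threshold assumes that all trees generate errors at about the same rate. Yet some genotypes match themselves poorly in shallow data, even with the same ploidy, depth and reagents as their neighbours. Every sucker of such a tree would look like a new individual.

So treat each reference tree as an unknown. Put its DNA through the restriction protocol two or three times, alongside the stems and at their depth. Discarding reads from the deep file won't do, because that never repeats the library preparation.

Now score those libraries against the deep genotype and plot them tree by tree. If your puzzling trunk scores normally, keep the threshold. If it scores low, estimate a separate one from the fifth percentile of its replicates, running more to steady it. Stems scoring alongside those replicates offer no evidence of seedling origin.

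We don't know how common such genotypes are. Until you have measured this one, leave the grove unclassified.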